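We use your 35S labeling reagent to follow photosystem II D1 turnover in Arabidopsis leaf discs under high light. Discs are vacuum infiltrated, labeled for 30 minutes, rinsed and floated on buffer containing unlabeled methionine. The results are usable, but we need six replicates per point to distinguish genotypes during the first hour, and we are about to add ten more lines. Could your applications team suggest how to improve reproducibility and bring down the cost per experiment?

The biggest gain will probably come from normalizing each chase to its own time zero, since label uptake varies between leaves. Punch matched discs from one leaf, label together, then distribute across time points, pooling three or four per sample.

Add about 1 mM lincomycin after labeling, briefly infiltrating it with the cold methionine, because residual label otherwise keeps entering D1 and masks early loss. Keep illumination and temperature uniform, load equal chlorophyll, and include wild type in every run.

To save reagent, label in the smallest workable volume and use only 0, 30 and 60 minutes. You could also screen the ten lines by D1 immunoblot with lincomycin, reserving 35S for promising or subtle phenotypes. Pilot the changes on two known genotypes before reducing replication.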